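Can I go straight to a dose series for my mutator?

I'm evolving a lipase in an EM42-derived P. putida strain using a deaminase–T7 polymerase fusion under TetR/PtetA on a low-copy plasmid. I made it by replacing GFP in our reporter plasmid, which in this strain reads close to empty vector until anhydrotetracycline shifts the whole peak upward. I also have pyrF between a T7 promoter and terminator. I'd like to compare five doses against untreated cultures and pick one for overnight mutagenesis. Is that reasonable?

Yes, go ahead. The time to worry is when a Tet cassette arrives from E. coli untested, because it can be almost fully on in P. putida without inducer, even at low copy number. Labs get mixed results, including with cassettes sharing that name, so each cassette and backbone needs checking in the intended strain. Your GFP plasmid has already supplied that check. Untreated cells are near background and induced cells form a separate peak, so you have a working switch.

I would run the series like this.

1. Choose five doses from low to full induction, plus zero. Use the medium and temperature you used for GFP.
2. Start several independent cultures and split each across the doses. An early mutation can inflate the counts from any one culture.
3. Include empty vector and polymerase alone in the same repair background. Polymerase can raise resistance severalfold by itself when uracil-DNA glycosylase is missing.
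4. Induce for the same overnight period, wash, and allow equal recovery. Keep uracil in the medium so that pyrF mutants can grow.
5. Spread dilutions on uracil plates with and without 5-fluoroorotic acid. Your mutant frequency is the dilution-corrected count with the drug divided by the corrected count without it.
6. Measure rifampicin resistance alongside this to get a rough idea of off-target damage.
7. Pick the smallest dose that gives enough mutants while the cells still grow well. Then sequence the lipase gene and the stretch past its terminator, since a single terminator may let mutagenesis continue downstream.

You can treat the zero-dose cultures as your uninduced baseline, just as you planned. A few resistant colonies there are compatible with spontaneous mutation and ordinary slight leakiness. Nothing you describe calls for a new regulator.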